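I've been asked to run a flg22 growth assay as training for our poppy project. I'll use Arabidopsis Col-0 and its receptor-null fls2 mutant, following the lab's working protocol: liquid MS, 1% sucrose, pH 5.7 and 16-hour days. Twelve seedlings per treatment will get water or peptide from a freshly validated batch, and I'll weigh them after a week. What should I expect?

The obvious worry is dead peptide, but the batch has just been validated. I do pause at scoring different genotypes in a single customary mixture, since a default can silence candidates it doesn't suit. Some fungal enzymes look inactive on a test ester when their usual partner, glutathione, is included, probably because it competes with the ester. And in poppy, 1% sucrose medium can mask flg22 growth inhibition, making a responder look insensitive.

For that to mislead me, I'd need a plant whose response doesn't show in this medium. But both my lines are Arabidopsis, in one background, and Col-0 is inhibited with sucrose present. No poppy goes into these plates.

I therefore expect treated Col-0 to be clearly lighter than its water controls, and fls2 to be essentially unaffected. I'll keep the sucrose, follow the protocol as written, and calculate each line's inhibition against its own mock weight.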